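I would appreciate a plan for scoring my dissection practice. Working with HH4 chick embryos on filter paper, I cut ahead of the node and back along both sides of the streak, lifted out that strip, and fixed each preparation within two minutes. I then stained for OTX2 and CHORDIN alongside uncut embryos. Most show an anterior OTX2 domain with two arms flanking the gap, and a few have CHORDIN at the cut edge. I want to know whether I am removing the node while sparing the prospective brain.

You can read these stains directly as a map of what your knife left behind.

Positions need more caution when such explants are cultured. Over the following day, an open slot and loose confinement allow the neural plate halves to grow forwards, collide and protrude backwards, which can reverse the apparent brain axis. Pressing the edges together and burning a close barrier around the explant is the remedy in that situation. You fixed yours within two minutes, so those movements had no time to occur, and neither step is needed here.

Photograph each preparation with anterior at the top, at the same magnification as the uncut embryos. Compare the outline of OTX2 with that of stage-matched controls, allowing for the strip you removed and slight retraction of the wound. The two arms are simply expressing tissue on either side of your cut.

Score CHORDIN at the edge as probable residual node or axial mesendoderm, since there was no time for regeneration. Note where it lies, and extend your next cuts slightly in that direction.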